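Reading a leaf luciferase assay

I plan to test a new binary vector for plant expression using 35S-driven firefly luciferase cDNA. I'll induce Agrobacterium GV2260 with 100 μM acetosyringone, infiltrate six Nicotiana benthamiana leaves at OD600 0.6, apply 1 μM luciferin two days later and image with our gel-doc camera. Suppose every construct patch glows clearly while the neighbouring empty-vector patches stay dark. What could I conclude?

The camera records light wherever luciferase meets luciferin, ATP and oxygen, so I first ask what else could brighten a patch. Delayed chlorophyll luminescence and infiltration damage should affect the empty-vector patches too. Their darkness ties the signal to the construct.

That leaves the question of which cells made the enzyme. The 35S promoter has some activity in Agrobacterium, an intronless cDNA can be translated there, and the empty vector doesn't control for this. What would I see if no T-DNA reached the plant? I'd have a small bacterial biomass expressing weakly from a plant promoter, normally without a good ribosome-binding site. A sensitive instrument might detect that, but I'd expect faint or dark patches on a gel-doc. Successful transfer, by contrast, puts a strong promoter to work in a large share of the much bigger mesophyll cells by day two. For bacteria alone to give a clear glow in every patch, I'd need unusually strong expression, perhaps from a bacterial promoter reading into the gene, and nothing described suggests that.

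I also notice that 1 μM luciferin is roughly a thousandth of the usual leaf application, so I'd check the unit. But scarce substrate dims the signal. It could explain a dark leaf, whereas a clear glow despite it points to plenty of enzyme, which again favours the plant.

I would conclude that the vector very likely delivers its T-DNA and drives transient expression of functional luciferase in N. benthamiana, with bacterial light a minor contribution at most. An intron-containing luciferase would formally establish the source, but I don't need it for this practical reading. The result doesn't tell me how the vector compares with established ones or how it performs in stable transformation.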